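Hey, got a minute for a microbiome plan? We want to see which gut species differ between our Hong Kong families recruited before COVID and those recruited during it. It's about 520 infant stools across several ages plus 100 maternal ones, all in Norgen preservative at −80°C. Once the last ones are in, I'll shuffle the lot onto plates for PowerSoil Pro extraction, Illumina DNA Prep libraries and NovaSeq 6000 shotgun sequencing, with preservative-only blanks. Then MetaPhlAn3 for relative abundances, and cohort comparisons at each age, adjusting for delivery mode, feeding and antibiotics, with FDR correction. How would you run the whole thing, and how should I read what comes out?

Shotgun profiling measures each species' share of the DNA you recover, and every extraction plate, library batch and sequencing run nudges those shares a little. That could mimic a cohort difference if the cohorts were processed separately. Since you're collecting everything first and shuffling it, both cohorts will share those nudges. They'll add a little noise, but shouldn't create a cohort effect or hide a substantial one, so I'd go ahead as planned.

Your 620 samples will fill about seven or eight plates with controls. Check that the shuffle gives each plate a reasonable mix of cohorts and ages, put your preservative blanks on every plate, and keep the cohorts mixed through library preparation and sequencing. Use the same bead-beating settings throughout. Then trim, remove human reads and run everything against one MetaPhlAn3 database version.

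Analyse mothers separately, and compare infants within each age. Set a prevalence filter beforehand, say detection in at least 10% of samples, then model log-transformed abundance against cohort, delivery mode, feeding and antibiotics. MaAsLin2 would suit this, and plate can go in as a covariate to absorb some noise. Apply FDR correction across the species and ages you test, and add a random effect for infant if you combine ages.

Read the hits as species whose relative abundance differs between the cohorts after those adjustments. Report direction, effect size, confidence interval and prevalence, giving most weight to sizeable differences that persist across neighbouring ages. A higher share needn't mean more cells, and a nonsignificant result for a rare species may just reflect limited power. The design won't tell you which aspect of pandemic life was responsible, but it will give you a sound list of the species that differ between your two groups of families.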